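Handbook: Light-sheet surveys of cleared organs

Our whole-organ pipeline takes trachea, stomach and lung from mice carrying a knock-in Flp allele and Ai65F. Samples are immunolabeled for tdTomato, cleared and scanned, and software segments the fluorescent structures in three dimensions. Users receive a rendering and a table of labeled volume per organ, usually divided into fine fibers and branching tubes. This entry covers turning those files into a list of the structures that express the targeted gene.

Fluorescent volume comes both from Flp recombination and from reporter activity without Flp. Ai65F alone can reproducibly label vessels in the trachea, gut and bladder, and segmentation cannot separate the two sources.

1. Clear and scan each organ from reporter-only mice, matching copy number, antibodies and acquisition settings. This matters most, and a dark lung cannot vouch for the trachea.
2. Compare fibers and tubes separately, because only one may require Flp. Provisionally mark visceral vessels as probable background. The evidence is thin, so clean matched scans overrule that assumption.
3. Remove structures labeled in both genotypes from the list. Restoring them requires independent evidence, such as in situ hybridization.
4. Reserve developmental explanations for Flp-dependent structures, since leak also produces label without adult transcript.
5. Check transcripts in labeled and unlabeled cells of each tissue. Divide double-positive cells by labeled cells for predictive value, and by transcript-positive cells for sensitivity. A cross that performs well in one tissue can miss most expressing cells elsewhere, so a nearly empty rendering does not prove absence.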